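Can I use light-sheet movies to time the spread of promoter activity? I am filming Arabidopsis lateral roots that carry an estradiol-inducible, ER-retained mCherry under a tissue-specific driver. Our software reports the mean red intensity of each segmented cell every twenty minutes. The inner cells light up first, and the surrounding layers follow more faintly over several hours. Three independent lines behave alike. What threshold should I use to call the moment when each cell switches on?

Most people would threshold against untransformed roots, but that tests only autofluorescence. ER-targeted constructs can also yield free mCherry, which crosses plasmodesmata and can mimic delayed, weak induction in every line. Whole-cell averages hide the difference.

First take thin, high-magnification sections through the dim cells' nuclei, with the exposure set for those cells. A network and a ring around a dark nucleus support expression. A filled nucleus and cytoplasm, fading with distance, suggest imported protein, although weak expression remains possible. Assign onset times only to cells with ER signal, and confirm the boundary with ER-targeted CFP under the same driver.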